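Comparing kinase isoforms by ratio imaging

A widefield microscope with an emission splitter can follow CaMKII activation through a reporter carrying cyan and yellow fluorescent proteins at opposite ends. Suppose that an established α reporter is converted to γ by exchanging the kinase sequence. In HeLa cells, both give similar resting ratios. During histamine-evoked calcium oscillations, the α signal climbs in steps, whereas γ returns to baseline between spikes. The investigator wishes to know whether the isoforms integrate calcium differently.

The customary treatment scales each trace to its maximum, but scaling cannot repair altered kinetics. CaMKII stays active through phosphorylation between adjacent subunits, and tags harmless to one isoform may hinder assembly of another. Briefer responses and weaker summation should follow, whichever instrument records them.

Oligomeric state must therefore be established first. Express each reporter and a singly tagged version of the same isoform separately. Run ultracentrifuged lysates through Superose 6, monitoring the yellow protein's fluorescence. Holoenzymes elute near the reference, and the area under later peaks estimates the share of smaller species. Exclude cleavage on a denaturing gel, and cross-check size by fluorescence correlation spectroscopy.

Next, test function. Disabling calmodulin binding should silence the reporter, and removing the autophosphorylation site should hasten its recovery.

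Where assembly is poor, change the linkers or supply untagged subunits, then size and image again. A difference that vanishes on repair points to an artefact, while one that survives may be biological. Until then, the result describes only the two reporters.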